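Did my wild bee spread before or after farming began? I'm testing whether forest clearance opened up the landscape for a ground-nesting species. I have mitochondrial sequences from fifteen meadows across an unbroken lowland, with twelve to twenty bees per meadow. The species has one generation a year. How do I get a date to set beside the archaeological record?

Plot the pairwise differences for each meadow and for all meadows combined, and count the recurring peaks above zero before accepting any date. Arlequin's spatial expansion model accommodates just one. If your bees spread twice, its τ can lock onto either episode with an acceptable fit, and different meadows could give opposite answers about farming.

Lay the fitted curve over each polymorphic meadow's data. When a single peak is shared and well described, take τ with its bootstrap interval. When two pooled peaks reappear within meadows, or τ splits into high and low groups, an average is misleading. Instead, generate 1,000 spatial coalescent replicates under each history, one spread or two, with your sample sizes. See whose 95% envelope covers your data and whether individual runs show similar disagreement among meadows.

For an annual bee, a supported peak dates to mode/(2μL) years, with μ the yearly rate per site and L the fragment length. Try several rates, since halving μ doubles the age. Double-expansion dates have had little validation, so look for geographically separate lineages and compare nuclear loci.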